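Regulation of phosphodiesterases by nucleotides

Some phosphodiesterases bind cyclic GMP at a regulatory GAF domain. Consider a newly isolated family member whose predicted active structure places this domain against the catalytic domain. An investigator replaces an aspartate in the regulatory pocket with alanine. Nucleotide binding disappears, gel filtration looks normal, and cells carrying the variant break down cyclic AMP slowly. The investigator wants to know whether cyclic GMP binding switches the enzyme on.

A pocket substitution can alter a neighbouring surface without unfolding the domain. If that surface activates the catalytic domain, the variant may be slow for reasons unrelated to its empty pocket. Gel filtration reports overall size and shape and cannot exclude this.

The informative comparison is between wild-type and mutant regulatory domains with no ligand in either. Label both with ¹⁵N, remove any copurified nucleotide, and collect ¹H-¹⁵N HSQC spectra at matched pH, salt, temperature and concentration. For each assigned amide, calculate Δδ = √[ΔδH² + (0.14 × ΔδN)²]. Mark on the active structure every residue whose peak disappears or moves about two standard deviations beyond the background of nearly stationary peaks.

A cluster limited to the pocket supports a selective binding defect. One extending into the interdomain contact makes the variant ambiguous, and calls for another substitution or a direct test of cyclic GMP on purified wild-type enzyme.

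Shifts alone do not demonstrate a weaker contact. The precedent is also narrow, resting on one SH2 substitution in one kinase, so each new enzyme needs its own comparison.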